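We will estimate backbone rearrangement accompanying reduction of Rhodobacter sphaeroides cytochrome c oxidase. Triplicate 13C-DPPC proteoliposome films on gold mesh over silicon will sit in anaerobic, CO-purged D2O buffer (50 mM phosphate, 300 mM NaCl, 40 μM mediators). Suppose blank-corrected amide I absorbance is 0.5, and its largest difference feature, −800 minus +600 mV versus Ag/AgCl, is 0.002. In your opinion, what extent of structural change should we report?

Amide I absorbance comes mainly from backbone carbonyls, so the ratio of a difference feature to the whole band roughly measures the fraction of peptide groups perturbed. Both values come from the same film, so protein loading and path length cancel.

Here the ratio is 0.002/0.5, or 0.4%. For an enzyme of roughly 1,100 to 1,200 residues, that corresponds to about five peptide groups. It is a net figure, since opposing shifts can cancel and helices moving rigidly change amide I little, so it should be expressed in equivalents.

I would report a net amide I change of about 0.4%, equivalent to a handful of peptide groups and consistent with small, local backbone adjustments within a preserved secondary structure.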